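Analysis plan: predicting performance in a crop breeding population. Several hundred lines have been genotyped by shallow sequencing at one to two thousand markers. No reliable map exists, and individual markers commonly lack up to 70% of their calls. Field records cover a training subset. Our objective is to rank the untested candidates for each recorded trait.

Cross-validated trait prediction will determine how gaps are filled. We will complete the pooled genotypes, blind to phenotypes, once with marker means and once with iterative random forest regression. Ridge regression will be evaluated on shared, repeated folds, overall and within subpopulations, and the matrix with the higher predictive correlation adopted for each trait.

Masked-call R² will be descriptive only, even if its median approaches zero. Severe missingness depresses that score, yet is also where multivariate imputation tends to outperform means most, possibly because slight relationship signals accumulate across markers.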